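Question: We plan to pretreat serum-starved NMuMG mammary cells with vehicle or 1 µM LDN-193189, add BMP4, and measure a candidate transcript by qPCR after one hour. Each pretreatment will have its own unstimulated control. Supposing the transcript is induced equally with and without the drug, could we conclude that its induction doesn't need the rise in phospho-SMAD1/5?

Best answer: Inferring independence from a response that survives a block can go wrong if the block is incomplete. The protein carrier TRC40, for instance, still holds certain clients after its binding groove is supposedly ruined.

That error needs some activity to remain. With TGF-β it does: this dose only partly lowers phospho-SMAD1/5, possibly because inhibited ACVR1 still displays SMAD1/5 to the activated TGF-β receptor, and clearing the rest takes an added 0.125–0.25 µM SB-431542.

Your ligand is BMP4, which doesn't rely on that receptor, and 1 µM LDN-193189 abolishes the SMAD1/5 phosphorylation it induces. So yes, the ordinary reading holds. Use the single inhibitor as planned, calculate induction against each matching unstimulated control, and report equal induction as evidence that this early response doesn't require increased SMAD1/5 phosphorylation.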